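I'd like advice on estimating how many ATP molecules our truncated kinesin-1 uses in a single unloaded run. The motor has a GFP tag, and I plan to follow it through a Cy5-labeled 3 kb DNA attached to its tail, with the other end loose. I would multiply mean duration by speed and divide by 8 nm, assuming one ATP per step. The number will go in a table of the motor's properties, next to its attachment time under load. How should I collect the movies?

Run durations can depend on a cargo even when it hangs free. With 3 kb DNA, a truncated kinesin-1 can run about half again as long as it does alone, though the exact amount is unclear. Your estimate is proportional to duration, so at equal speed it would inherit the whole difference.

Leave some motors without DNA and film GFP and Cy5 together in about three independent chambers. Make sure your tracks, movie length and illumination can handle twice the bare mean. Time both classes by GFP, fit them with the same minimum duration, and bootstrap the DNA-to-bare ratio. Keep collecting if its interval is wide.

Then use each class's own speed and fitted duration:

ATP per observed run ≈ speed (nm/s) × mean duration (s) / 8 nm.

Don't substitute a division by 1.5, which is only a planning figure. If your ratio is narrowly centered on 1, one reference duration is enough. Otherwise, give the table two rows, motor alone and motor with free DNA, and compare the loaded attachment time with each.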